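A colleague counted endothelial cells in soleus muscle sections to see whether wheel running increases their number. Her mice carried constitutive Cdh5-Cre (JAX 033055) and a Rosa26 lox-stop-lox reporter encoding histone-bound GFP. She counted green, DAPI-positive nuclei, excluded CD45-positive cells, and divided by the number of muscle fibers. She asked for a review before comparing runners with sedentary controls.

Her method is sound. This driver also recombines in dorsal root and nodose sensory neurons, which matters when a sample contains their cell bodies, a reporter fills their axons, or an allele changes their function. Her marker stays in nuclei, however, and the nuclei of the sensory neurons supplying the soleus lie far away beside the spinal cord. They cannot enter her count, and the CD45 stain already removes labeled leukocytes. She should average endothelial nuclei per fiber within each mouse and compare the groups as planned.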